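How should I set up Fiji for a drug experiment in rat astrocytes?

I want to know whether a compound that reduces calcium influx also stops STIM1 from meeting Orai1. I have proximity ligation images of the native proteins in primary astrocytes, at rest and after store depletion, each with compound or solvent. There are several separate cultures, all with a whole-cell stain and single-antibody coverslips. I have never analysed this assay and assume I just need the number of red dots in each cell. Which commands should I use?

Best answer: Use Analyze Particles, and collect size and brightness as well as number. Emptying the stores packs these proteins into small junctions, and the dots may become bigger, more plentiful or both. If yours mainly get bigger, counting could miss both the response and its inhibition. Findings vary from lab to lab, with no tested explanation, so let your astrocyte controls settle it. These settings are reasonable starting points.

1. Check your inputs. Compared coverslips need to have been processed together with the same amplification time, which itself influences dot size. Confocal images should be unsaturated, with the smallest dot spanning several pixels. Select planes or project the same way throughout, remembering that projection can join separate dots.
2. Trace cells on the whole-cell stain, then subtract background from the red channel.
3. Pick one threshold for each experiment using the single-antibody coverslips, and verify that it keeps the dots in resting cells. Don't let Fiji choose image by image, because measured area moves with the threshold.
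4. Run Analyze Particles inside each outline with a lower size limit to remove noise. Skip watershed, allow all circularities and leave the upper size open, so enlarged dots survive intact.
5. Save count, total positive area and integrated intensity, measuring intensity on the greyscale image. Mean dot area (µm²) = total positive area ÷ count. A cell with no dots has no mean area.
6. Now make the key decision using only the solvent samples. Find which of count, area and intensity separates depleted from resting cells most reproducibly across cultures, and lock it in as your main readout.
7. Calculate the depletion response with solvent and with compound, then compare those responses across independent cultures.

Finally, rerun with slightly higher and lower thresholds, see whether area and intensity tell the same story, and set the result beside your influx measurements. Larger dots might reflect merged products from crowded protein pairs, but that idea is unproven, so don't convert area into numbers of complexes.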